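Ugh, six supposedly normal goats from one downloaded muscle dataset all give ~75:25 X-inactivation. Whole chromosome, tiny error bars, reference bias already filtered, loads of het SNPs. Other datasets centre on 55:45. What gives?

My bet is that these aren't six individual goats. Chance skew varies between animals, so identical values suggest pooled RNA or repeats of one animal. Tiny error bars and reference bias filtering don't show that the imbalance is specific to the X. Run the identical calling, filtering and fitting on each sample's two autosomes closest in size to the X. Balanced ones typically give folded estimates of 0.50 to 0.60, which you can confirm in your other datasets. Also compare genotypes between samples, using bcftools gtcheck on well-covered sites.

Exclude a sample if either autosome reaches 0.60. If both are imbalanced, the effect is global, possibly from pooling, contamination or chimerism. An equal mix of a heterozygote and a homozygote gives 75:25, and mixing would explain the abundant het SNPs. You can't recover individual skew from pools, so ask for unpooled data or drop the dataset.

If the autosomes are balanced and the genotypes match, you probably have one skewed goat sequenced six times, or possibly clones. Check the BioSample records and the dataset's methods, then merge any repeats. One goat at 75:25 is unremarkable.

If the ratio falls as you raise the minimum depth to 30 deduplicated reads, the libraries are shallow or overamplified, which inflates the major allele fraction. Refit with a folded beta-binomial.

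Should they prove to be distinct animals with clean autosomes, the skew may be real. A shared cross could bias X choice, as Xce does in mice, so ask for pedigrees and see whether the same alleles are favoured.

Either way, bootstrap over genes, because treating neighbouring SNPs as independent makes error bars too small.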